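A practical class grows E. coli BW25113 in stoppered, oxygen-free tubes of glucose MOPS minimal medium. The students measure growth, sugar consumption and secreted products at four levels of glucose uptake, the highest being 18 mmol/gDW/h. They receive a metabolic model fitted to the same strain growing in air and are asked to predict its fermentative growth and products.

**1. What goes wrong if they only close oxygen uptake?**

They retain aerobic ATP maintenance, a fitted residual totalling some 70 mmol/gDW/h at fast growth. The anaerobic total is about 20 and barely changes with growth rate. At their highest uptake, expect growth to come out roughly a third to a half too low, with excess fermentation products.

**2. How should they correct the model?**

With oxygen closed and old maintenance removed, they fix measured growth and succinate secretion. For each condition, they find the ATP demand at which minimum glucose uptake matches observation, then regress demand on growth rate. The intercept sets the maintenance reaction's lower bound. The slope, possibly near zero, enters the biomass reaction as balanced ATP hydrolysis, leaving building-block ATP intact.

**3. How can they tell whether it worked?**

Evidence across laboratories is mixed, so they should test predictions against acetate, ethanol and formate rates left out of the fit. Fast-growth ATP production far above 35 mmol/gDW/h suggests maintenance is still inflated.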